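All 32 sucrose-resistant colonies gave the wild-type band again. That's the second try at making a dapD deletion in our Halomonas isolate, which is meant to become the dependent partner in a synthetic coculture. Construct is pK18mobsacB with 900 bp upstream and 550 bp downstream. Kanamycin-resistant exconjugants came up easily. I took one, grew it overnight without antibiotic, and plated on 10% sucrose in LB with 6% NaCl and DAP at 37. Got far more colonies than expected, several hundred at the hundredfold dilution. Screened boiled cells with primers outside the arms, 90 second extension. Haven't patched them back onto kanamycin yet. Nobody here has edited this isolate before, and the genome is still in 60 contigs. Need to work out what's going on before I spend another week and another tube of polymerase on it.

My best bet is that the plasmid is looping out, but the deletion cells are dying or being outgrown. Several hundred colonies at that dilution is plausible for working counterselection, whereas complete failure would give a lawn. Your unequal arms can favour reversion, but hardly explain 32 out of 32.

The causes I'd consider, in order, are these:

1. The mutant isn't getting enough DAP. If the overnight lacked it, deletants would have lysed before plating. Include 0.3 to 1 mM throughout, check that it contains the meso isomer, and pick small, late colonies.
2. Your exconjugant integrated elsewhere. Its dapD locus would then always look wild type. Test both junctions, pairing each outside primer with a vector primer, and check that the arms are unique and clear of contig ends.
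3. The colonies still carry the vector, with sacB mutated or weakened by salt. A correct integrant is too long for your 90 second extension, but a few revertant cells could supply the band. Use the lowest NaCl the isolate grows well in, at 28 to 30 °C.

First, patch the 32 onto kanamycin with DAP, alongside the exconjugant and wild type, since salt weakens kanamycin. Sensitive colonies mean excision worked, pointing to the first cause if the parent's junctions are right. Resistant colonies mean sacB escape, provided the wild type dies.

Then restart with three or four verified integrants, ideally including one that crossed over in the short arm, because resolution through the long arm gives the deletion. Incubate the sucrose plates for up to five days and patch 100 to 200 colonies with and without DAP. Spend polymerase only on those that need it.

If none do, suspect poor DAP uptake or polarity, particularly if dapE lies downstream. Check that the deletion is in frame and retry with dapD supplied on a plasmid. If it only works when complemented, a lysA deletion is probably an easier route to a dependent partner.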